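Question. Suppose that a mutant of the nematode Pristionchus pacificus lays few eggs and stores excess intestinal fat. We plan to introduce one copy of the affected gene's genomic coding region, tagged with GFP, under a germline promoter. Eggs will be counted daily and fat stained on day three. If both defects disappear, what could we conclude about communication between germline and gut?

Model answer. Two outcomes would be traced to one tissue solely because a tool is called specific. Tools often reach cells outside their original survey, so separate effects can look like a causal chain. In flies, a "brain" driver can raise sleep and then lower it, mimicking a rebound, although the drop probably comes from nerve cord cells that it also labels.

Here, native introns might add expression in the gut. Local rescue of fat would then be mistaken for a signal from the germline. Rescue shows only that the protein works.

In C. elegans, a single-copy germline-promoter transgene encoding an oocyte protein can also be expressed in the intestine, possibly through intronic GATA-factor sites. This justifies suspicion in Pristionchus. Predict from all the retained sequence, and test gut fluorescence against identically imaged, age-matched untagged worms before attributing it to granules. If it is real, try cDNA with synthetic introns, confirm that intestinal expression is lost, and ask whether fat is still corrected.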